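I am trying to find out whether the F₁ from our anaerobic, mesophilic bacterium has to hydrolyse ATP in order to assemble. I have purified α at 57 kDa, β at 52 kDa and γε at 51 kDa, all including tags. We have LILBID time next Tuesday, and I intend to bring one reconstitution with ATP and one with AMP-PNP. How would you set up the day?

Bring three more samples, containing ADP, ATPγS and no nucleotide. AMP-PNP can leave an enzyme one αβ pair short even though binding alone is enough for assembly, so your two tubes could falsely implicate hydrolysis. Complete rings in ADP would show that ATP cleavage is dispensable.

Incubate α, β and γε at 3:3:1 for an hour at 4 °C, with nucleotide and MgCl₂ at 2 mM each. Keep both additives in the ammonium acetate, since the sharper peaks you get by diluting them cost you intact complexes.

Your expected masses are 51 + 109n, or 160, 269 and 378 kDa. Divide each by charges one to five, and mark the versions without ε too. Using gentle desorption, find the 378 kDa species with ATP, then leave the settings alone and identify the heaviest complex in every other tube. Follow up any missing ring by gel filtration.

Not every lab sees the same nucleotide pattern, so verify it with these five samples. Should AMP-PNP end at 269 kDa, the spectra cannot tell you whether rings never closed or simply broke easily.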